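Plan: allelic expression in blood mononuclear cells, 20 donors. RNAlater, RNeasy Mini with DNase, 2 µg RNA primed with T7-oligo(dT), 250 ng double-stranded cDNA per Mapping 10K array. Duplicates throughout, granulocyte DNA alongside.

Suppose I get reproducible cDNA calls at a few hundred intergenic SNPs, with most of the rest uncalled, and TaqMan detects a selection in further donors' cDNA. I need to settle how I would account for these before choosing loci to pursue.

An intergenic call could come from unannotated RNA or from leftover genomic DNA. Duplicates cannot separate these, and TaqMan would amplify either, so the pattern across the array is the better guide.

Genomic DNA contains nearly every locus at the same copy number. Substantial carryover should therefore give calls across much of the array, as the granulocyte samples do. A trace might light up only the strongest probes, but the RNA has been both column-purified and DNase-treated, and most SNPs stay uncalled. That favours a restricted set of RNA templates. Comparing my called loci with the brightest granulocyte probes, and including no-RT wells on the TaqMan plates, will cover the trace case at little cost.

A few hundred transcribed sites among roughly ten thousand is biologically reasonable. Intergenic only means outside the annotation, and such regions include extended 3′ ends, readthrough transcripts and long noncoding RNAs. Oligo(dT) also primes at internal A-rich stretches, so a call need not represent a mature polyadenylated transcript or an independent gene.

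I would account for these calls as transcription outside annotated genes, without assuming any function. I will map them against current annotation and nearby gene ends, then pursue those with strong signal, RT-dependent TaqMan detection and several heterozygous donors whose allele ratios can be compared with their own DNA.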